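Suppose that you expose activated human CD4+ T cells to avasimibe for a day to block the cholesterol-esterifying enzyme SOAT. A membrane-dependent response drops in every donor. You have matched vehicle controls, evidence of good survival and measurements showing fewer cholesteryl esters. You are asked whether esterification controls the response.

**Question 1. Why do these results leave the cause unsettled?**

Avasimibe also reduces the activity of glucosylceramide synthase (GCS), which converts ceramide into the precursor of most glycosphingolipids. Healthy cells can thus gain membrane ceramide and lose hexosylceramide while their esters fall. The entire change in the response could come from this second effect. Evidence for the GCS effect is limited and pharmacological, so check it at your own dose and exposure time.

**Question 2. How would you detect it?**

Measure cholesteryl esters, free cholesterol, and plasma membrane ceramide and hexosylceramide. Sphingomyelin and phosphatidylcholine are no substitutes. For each donor, divide hexosylceramide by ceramide to cancel membrane recovery, then divide the drug value by the vehicle value. Results consistently below one suggest a GCS block, whether or not ceramide rises. Use the GCS inhibitor D-PDMP as a benchmark.

To check activity, incubate 40 µg of lysate protein with 10 µM NBD-C6-ceramide and 2 mM UDP-glucose in 50 mM HEPES (pH 7.4), 25 mM KCl and 5 mM MnCl2 for 30 minutes at 37 °C. Extract the lipids, run thin-layer chromatography in chloroform/methanol/water (65:25:4), and compare fluorescent glucosylceramide with vehicle and D-PDMP controls.

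**Question 3. Which experiment matters most for assigning the cause?**

Measure the response side by side under vehicle, avasimibe, the SOAT inhibitor pactimibe and the selective GCS inhibitor eliglustat. Use non-toxic doses, matching the SOAT inhibitors for ester loss. Favour GCS when eliglustat mimics avasimibe and pactimibe fails to. Favour SOAT for the reverse pattern, provided pactimibe leaves sphingolipids alone. When both mimic it, both pathways may matter. Confirm by knockout where possible.

Choose these comparators carefully, because D-PDMP has its own off-target effects and the SOAT1 inhibitor K604 can affect GCS. Until the controls are done, report an avasimibe effect and give reduced GCS activity as an alternative explanation.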